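When a measurement responds to internal structure as well as to the property under study, samples that differ in structure can be ranked wrongly. Legume protein suspensions thickened with acid trap air. Heat enlarges the bubbles, while pressure shrinks them. Heat-set gels may therefore test softer, probably owing to holes, without having a weaker network. Crushing more samples only reproduces the bias.

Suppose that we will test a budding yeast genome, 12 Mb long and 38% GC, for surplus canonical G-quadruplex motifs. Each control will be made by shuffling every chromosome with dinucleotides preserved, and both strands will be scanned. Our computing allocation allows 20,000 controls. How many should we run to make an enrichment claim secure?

These samples differ internally too, since a real chromosome may be lumpy in composition while its shuffles are smooth. G-rich patches would be the bubbles, although they push the reading upward, because chance motifs increase sharply with guanine. More shuffles would only refine an expectation that is too low. And whereas one might remove air from a gel, patches must be retained in the controls.

Settle the scale of shuffling before the number. In low-GC bacteria, patches spanning a kilobase or more frequently decide the verdict, and yeast needs checking for the same problem. Run about 1,000 chromosome-wide shuffles, 1,000 within 1-kb windows and 1,000 within 200-bp windows, always preserving dinucleotides and window order. If patches matter, the local expectation should rise. Judge enrichment at 1 kb, treating 200 bp as a sensitivity check.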